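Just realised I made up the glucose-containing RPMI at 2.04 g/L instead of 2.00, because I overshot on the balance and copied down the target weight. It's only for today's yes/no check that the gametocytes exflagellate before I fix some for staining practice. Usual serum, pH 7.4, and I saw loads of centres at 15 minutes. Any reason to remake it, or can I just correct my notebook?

Just correct your notebook, as there's no reason to remake it. You're 2% over, about 11.3 mM glucose instead of 11.1, which is far too little to matter to the gametocytes or the osmolality. Loads of centres at 15 minutes is the yes you were after.

Put a single line through the target weight, write in the actual one with your initials and the date, and go ahead with fixing.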